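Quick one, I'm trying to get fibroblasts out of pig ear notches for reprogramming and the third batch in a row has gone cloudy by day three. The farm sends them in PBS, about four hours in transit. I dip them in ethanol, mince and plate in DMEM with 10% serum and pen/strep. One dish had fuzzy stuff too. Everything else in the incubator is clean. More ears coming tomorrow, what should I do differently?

The bacteria and mold are almost certainly arriving on the ears, and an ethanol dip won't get through the dirt and hair. Cleaning matters most.

1. Ask the farm today to scrub the ear with chlorhexidine, wipe with 70% ethanol and use a disinfected notcher. Have samples sent on cold packs, ideally in PBS with 2 to 5 times the usual pen/strep and 2.5 µg/mL amphotericin B.
2. Shave and scrape them outside the culture hood. Soak in povidone-iodine for five minutes, then 70% ethanol for one minute.
3. In the hood, wash three times in antibiotic PBS, using a fresh tube each time.
4. With fresh instruments, trim the cut edges, remove the epidermis and mince the dermis.
5. Add 50 µg/mL gentamicin and 1 µg/mL amphotericin B to your medium for the first week, since pen/strep misses fungi and many farm bacteria. Primocin at 100 µg/mL is a good alternative.
6. Plate several small dishes per animal, plus a medium-only dish, and discard cloudy ones unopened.

Open fresh medium and PBS tomorrow. If the medium-only dish clouds, look at your reagents or handling. Expect outgrowth within about a week, then drop the extra antimicrobials and test for mycoplasma before reprogramming. If this batch fails too, ask for newborn piglet tissue or an aseptic punch biopsy.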